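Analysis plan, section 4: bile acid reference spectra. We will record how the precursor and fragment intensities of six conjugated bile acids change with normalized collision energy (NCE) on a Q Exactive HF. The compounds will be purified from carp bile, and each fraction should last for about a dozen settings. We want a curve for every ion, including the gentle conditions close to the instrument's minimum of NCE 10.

The natural first choice would be every integer from 10 to 16, plus a few higher values. However, lipid mediators on this instrument often give almost unchanged relative intensities below about NCE 18. If bile acids do likewise, that schedule would spend over half of each fraction repeating one spectrum.

Each compound will therefore first be infused for about 15 scans apiece at NCE 10, 14, 18, 20 and 24, with intensities divided by their scan totals.

- If 10, 14 and 18 differ by more than scan scatter, we will retain the low settings.
- If all five agree, we will search higher for the onset of change.
- If change starts around 18-24, we will first try one point in the flat region and close spacing above it. For an onset at 18, that means 10, 18, 20, 22, 24, 27, 32 and 40, extended toward 60 while any fragment is rising.

For every flat region found, our tables will give measured intensities, with fitted values used only above its upper edge.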